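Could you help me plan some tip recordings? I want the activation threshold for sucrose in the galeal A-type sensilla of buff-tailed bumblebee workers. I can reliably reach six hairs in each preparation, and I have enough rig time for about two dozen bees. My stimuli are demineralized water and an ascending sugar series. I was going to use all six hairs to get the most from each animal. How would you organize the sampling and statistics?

Spend your rig time on hairs 1–3, counting from the tip, in every animal. The next three respond more to water alone, and sorting will not distinguish that firing from the main sugar neuron's. Dissolved sugars also suppress it, so it is no constant offset. Subtracting water or adding a position term can inflate your threshold, while ignoring water can lower it.

This pattern has little replication, so first confirm it with water on all six. Then model counts with concentration as a factor and hair nested within bee. Report the first step significantly above water after multiplicity correction, plus the preceding step.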